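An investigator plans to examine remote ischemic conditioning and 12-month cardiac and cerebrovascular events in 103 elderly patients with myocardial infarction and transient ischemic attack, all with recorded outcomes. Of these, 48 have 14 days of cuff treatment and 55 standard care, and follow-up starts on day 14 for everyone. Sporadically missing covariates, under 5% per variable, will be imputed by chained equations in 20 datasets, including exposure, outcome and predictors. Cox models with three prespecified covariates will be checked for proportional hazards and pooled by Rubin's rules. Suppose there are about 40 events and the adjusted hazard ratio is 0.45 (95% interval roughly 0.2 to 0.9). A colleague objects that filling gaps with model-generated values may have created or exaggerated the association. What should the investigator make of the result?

Let's mark what actually gets filled in. Treatment and outcomes are observed, and each of the three covariates is missing in at most five patients. That is at most 15 of 309 covariate values, and they affect only the adjustment.

Could they manufacture the association? A hazard ratio of 0.45 is about −0.8 on the log scale, whereas changing so few values would typically move it by roughly a few hundredths. Even gaps related to illness severity would have little leverage. Including the outcome in the imputation may look circular, but it preserves the relationships between covariates and outcome, and omitting it would weaken the adjustment. Rubin's rules then carry the uncertainty into our interval.

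Now we ask what else differs between the groups. Treated patients must survive 14 days to finish, but starting everyone's clock on day 14 puts the same requirement on controls, so that advantage cancels. Differences in who receives treatment need not cancel. If allocation was not random, fitter patients may have been favoured, and three covariates cannot capture everything. That limits a causal claim whether or not anything is imputed.

The investigator should keep the result, because imputation is very unlikely to have created or materially exaggerated it. Among patients reaching day 14, conditioning is associated with about a 55% lower hazard, with an interval spanning roughly 10 to 80% lower. We would show the colleague a complete-case analysis, expecting a similar estimate with a slightly wider interval that might cross 1 simply through lost information.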